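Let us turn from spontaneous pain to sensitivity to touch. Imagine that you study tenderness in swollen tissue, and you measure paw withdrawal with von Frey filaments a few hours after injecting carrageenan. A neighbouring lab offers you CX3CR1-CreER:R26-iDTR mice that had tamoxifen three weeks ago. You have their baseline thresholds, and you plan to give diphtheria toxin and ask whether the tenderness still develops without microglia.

Which day do you choose? You will be tempted by the morning after the toxin course ends. But think about the dorsal root ganglia. Their resident macrophages remain susceptible after those three weeks, and they can promote pain as well. If your mice are less tender that morning, you cannot say which loss was responsible.

Fortunately, the macrophages come back sooner. Call the last dose day zero. By day three they are at normal numbers, and most spinal microglia are still missing. Put both the carrageenan and the filaments on that day, so that inflammation begins after the ganglia have refilled.

Then stain cord, ganglia and paw skin from the mice you measured. You want depletion in the cord and control counts in the other two. Could you skip that if your neighbours saw formalin's second phase shrink while the first survived? No, because removing macrophages can do that too.

Be modest about your conclusion. The evidence is sparse and concerns spontaneous responses within an hour, so von Frey testing is an extrapolation. Check the cell counts in a pilot first.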